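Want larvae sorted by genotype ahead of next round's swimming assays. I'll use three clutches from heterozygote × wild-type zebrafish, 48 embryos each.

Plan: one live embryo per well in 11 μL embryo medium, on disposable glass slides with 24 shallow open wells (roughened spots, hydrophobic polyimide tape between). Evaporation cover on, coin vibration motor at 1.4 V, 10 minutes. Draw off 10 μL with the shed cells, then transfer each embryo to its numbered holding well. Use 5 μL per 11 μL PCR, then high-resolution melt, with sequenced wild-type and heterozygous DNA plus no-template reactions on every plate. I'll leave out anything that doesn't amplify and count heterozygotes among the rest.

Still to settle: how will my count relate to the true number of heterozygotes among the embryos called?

Could DNA cross between droplets? Surface tension and the hydrophobic tape should keep 11 μL drops pinned under such mild vibration, and I'll use fresh tips. To make a wild type melt like a heterozygote, stray mutant DNA would have to form a sizeable share of the template, and a trace is unlikely to rival the embryo's own shed cells. Failed reactions should reflect cell yield regardless of genotype, so excluding them only reduces my numbers.

My count should match the true number of heterozygotes among those called, give or take an occasional miscall. That means about half, or roughly 72 if all 144 amplify.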